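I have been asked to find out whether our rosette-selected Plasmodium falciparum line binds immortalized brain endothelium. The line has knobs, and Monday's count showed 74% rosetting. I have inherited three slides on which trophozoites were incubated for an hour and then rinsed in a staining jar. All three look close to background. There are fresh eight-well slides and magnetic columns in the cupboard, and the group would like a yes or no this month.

Counts from mature rosetting parasites can be falsely low, probably because the surrounding red cells keep the infected cell off the endothelium. Those slides therefore settle nothing. The columns won't help, since purified infected cells clump with each other. Rosettes reform after pipetting, and heparin can block adhesion itself.

Rings don't rosette, so I'll let them reach the monolayer first. I'll suspend unpurified, synchronized rings at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium, add 500 µL per well, and incubate overnight at 37°C in 5% CO₂ until smears show pigmented trophozoites.

Any attachment will be weak, so the jar has to go too. I'll rest the slide face down on supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Then I'll fix for an hour in 2% glutaraldehyde, stain with Giemsa, and count bound cells per mm² across at least ten preselected fields.

Support comes mainly from one line, and other labs report mixed results. I'll check by comparing both starting stages, with binding and nonbinding nonrosetting controls washed identically.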